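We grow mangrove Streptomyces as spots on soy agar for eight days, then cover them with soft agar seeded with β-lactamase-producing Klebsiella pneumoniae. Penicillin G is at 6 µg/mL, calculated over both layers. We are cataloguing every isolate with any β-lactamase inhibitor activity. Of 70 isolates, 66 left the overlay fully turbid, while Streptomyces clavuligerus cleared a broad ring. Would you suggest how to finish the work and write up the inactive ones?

Retest those 66 first, using matched overlays at 0, 6 and 60 µg/mL penicillin G. Weak producers can be invisible at 6, probably because partly inhibited enzyme still protects the indicator, and your strong control cannot expose that gap. The higher dose has limited support, so verify that the overlay alone grows evenly, and otherwise use the highest dose that permits this. Clearing only at the high dose suggests a weak or scarce inhibitor, whereas clearing without penicillin indicates an antibiotic. Report isolates blank throughout as "not detected," giving medium, age and doses.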